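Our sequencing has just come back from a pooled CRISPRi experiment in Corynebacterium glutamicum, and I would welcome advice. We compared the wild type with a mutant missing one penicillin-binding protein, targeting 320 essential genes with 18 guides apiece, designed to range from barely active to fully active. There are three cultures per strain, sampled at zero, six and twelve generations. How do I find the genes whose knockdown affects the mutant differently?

Counts like yours arise because each guide slows its host according to how much it represses the target and how much repression the cell can bear. Tolerant genes give a gradual decline across guide strengths. For genes with little spare capacity, even feeble guides cause heavy losses and the rest hit a floor. If your mutation makes such a gene more sensitive, only its feeblest guides can register the change. Area between the curves averages that away, so you need a second comparison at zero predicted strength.

1. Calculate log2 fold changes at twelve generations, subtract the non-targeting value, and put strength s on a 0 to 1 scale.

2. Fit each gene separately in both strains using f(s) = B/(1 + exp(−H(s − M))). Here B is the floor, H the steepness and M the midpoint. Permit negative M, leave the intercept unconstrained, and keep curves that are low and flat.

3. Subtract the wild-type curve from the mutant curve. Record both the average difference and the difference at s = 0, or at the lowest shared strength if nothing lies near zero. Negative means the mutant suffers more.

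4. Obtain 95% intervals with a paired bootstrap that includes variation among cultures. Accept candidates when either interval excludes zero, adjusting for false discoveries over both sets together.

5. Merge the two lists, noting sign and source. This matters most, because making intercept hits pass an area threshold would discard the genes you just recovered.

6. Plot each measure for mutant against wild type. Judge hits against any general departure from the diagonal, though removing that trend can also remove real shared effects.

7. Check that several weak guides with detectable counts support each intercept hit. Where both strains are saturated throughout, try generation six, and otherwise mark the gene unresolved.

Evidence on how many true hits this adds is sparse. Rebuild key knockdowns individually alongside a non-targeting control, expecting a weak guide to distinguish the strains and a strong one to slow both.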